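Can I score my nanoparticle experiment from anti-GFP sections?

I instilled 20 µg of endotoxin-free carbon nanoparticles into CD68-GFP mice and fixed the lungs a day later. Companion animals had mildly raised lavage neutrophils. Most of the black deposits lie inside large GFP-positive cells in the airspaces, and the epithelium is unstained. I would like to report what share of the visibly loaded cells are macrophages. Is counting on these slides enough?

Images like yours arise because the CD68 promoter drives GFP in macrophages whether or not they have been stimulated. The cells were already labelled when they swallowed the carbon, and the epithelium is blank because it does not normally express that transgene. So yes, counting is enough.

GFP staining does cause trouble with this exposure in NF-κB reporter mice. There the signal has to be induced, and a mild sterile stimulus can leave everything blank despite inflammation. Finding responders then calls for qPCR of purified populations. Your GFP marks cell identity and needs no induction, so that concern does not apply.

I would do the following.

1. Stain carbon and vehicle sections together, including a control without primary antibody. Alveolar macrophages should be clearly labelled in both groups.
2. Add a nuclear stain and a macrophage marker such as F4/80. Other myeloid cells can express the transgene, and marker staining plus nuclear shape will help you distinguish neutrophils.
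3. Choose fields by systematic random sampling across the lobes, so that the blackest patches do not attract all your attention.
4. Capture fluorescence and brightfield images of each field with constant settings. Focus through each cell to check that the deposit lies inside it, and inspect the rim of heavily loaded cells, where carbon obscures less fluorescence.
5. Divide the number of carbon-containing macrophages by the number of all carbon-containing cells, and multiply by 100. Tally free deposits separately.
6. Calculate one percentage per mouse, and report the group mean and spread.

Use lungs that were not lavaged, because washing removes the very cells you are counting. Describe the result as uptake of visible agglomerates, since light microscopy cannot resolve single nanoparticles and uptake alone does not establish activation.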